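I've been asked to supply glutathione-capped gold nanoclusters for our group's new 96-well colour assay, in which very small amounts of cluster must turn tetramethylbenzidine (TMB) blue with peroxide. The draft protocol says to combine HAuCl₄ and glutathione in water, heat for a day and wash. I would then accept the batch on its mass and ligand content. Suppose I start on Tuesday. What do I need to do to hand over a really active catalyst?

The thing I most need to settle is the pH in the tube before it is heated. As drafted, it will be about 2. Growing these clusters at pH 10 makes them roughly 30 times faster with TMB, so following the draft would throw away most of the activity we could have. I don't know why base helps. It might change the gold's oxidation state or its bonding to the ligand, or just produce more active material, but I can use the benefit without settling that.

The acceptance checks wouldn't protect me either. Both products have much the same mass and ligand content, so I need to measure a rate.

On Tuesday I'll pipette 100 µL of 20 mM HAuCl₄ into 736 µL of water, followed by 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH. I'll confirm the pH, then leave the tube at 70 °C and 500 rpm for 24 hours. I won't bring in borohydride or ethanol. Those routes give less active clusters, although that ranking isn't established at pH 10.

On Wednesday I'll do three exchanges into Dulbecco's phosphate-buffered saline, using 10 kDa filters at 5,000 × g for 15 minutes each, and finish with a 0.22 µm filtration.

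Then I'll test a dilution series with TMB and 1 M H₂O₂ at pH 3, following absorbance at 652 nm. I'll take the early, straight part of each trace, subtract the cluster-free blank and record the rate against measured gold concentration. That gives later batches something to match.

I should also make sure nobody takes the synthesis pH as a reason to change the assay buffer. Clusters lose activity in a neutral assay however they were grown. I'll amend the protocol to add NaOH before heating, keep the plate at pH 3 and accept batches on their rate.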